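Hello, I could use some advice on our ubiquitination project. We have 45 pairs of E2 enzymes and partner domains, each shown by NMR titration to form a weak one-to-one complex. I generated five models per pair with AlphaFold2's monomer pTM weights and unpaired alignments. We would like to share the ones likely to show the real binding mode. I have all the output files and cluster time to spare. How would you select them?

I would spend that cluster time on interface energies. Sorting by confidence finds the very best models, but it is poorer at distinguishing reasonably close poses from failures. Failed poses often barely touch, which is probably why energy exposes them.

1. Put all 225 models through Rosetta FastRelax so that clashes cannot swamp the signal. Restrain backbone and side chains to their original positions, without ramping. Enable input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.
2. Obtain REF15 cross-interface energies from InterfaceAnalyzer, and shortlist models at approximately −16 Rosetta units or less. This is your main filter.
3. Average pLDDT across residues within 4 Å of the opposite chain, entering zero if none qualify. Exceeding about 84 strengthens the case, but a middling value should not overrule good energy.
4. Repeat this on predictions of solved E2 complexes. Other groups have had mixed success, and small interfaces may need a different cutoff, so confirm that energy wins there.

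Describe the shortlist as probably correct. This approach sorts a pooled collection, and it may not identify the best of one pair's five models.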